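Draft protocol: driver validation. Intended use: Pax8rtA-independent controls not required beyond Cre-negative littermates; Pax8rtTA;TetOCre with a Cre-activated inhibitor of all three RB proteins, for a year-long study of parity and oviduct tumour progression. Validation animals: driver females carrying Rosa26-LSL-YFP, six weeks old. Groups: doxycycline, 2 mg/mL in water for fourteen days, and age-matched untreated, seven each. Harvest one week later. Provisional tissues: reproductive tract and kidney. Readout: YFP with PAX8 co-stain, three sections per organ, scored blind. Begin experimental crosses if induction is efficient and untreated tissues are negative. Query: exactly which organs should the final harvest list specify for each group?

Reproductive tract and kidney will tell you whether the driver works where you expect it to. But your validation animals carry a harmless reporter for three weeks, whereas the experimental animals will carry an RB inhibitor for a year. A small recombined population elsewhere could expand enough to make them ill before oviduct tumours progress. Cre-negative littermates would stay healthy without revealing the source, and early losses could distort the parity comparison.

So where would stray recombination matter? Kidney is already covered. Pax8-rtTA can also act in some hepatocytes, and thyroid expresses endogenous PAX8, so both deserve collection. Yet choosing organs by PAX8 expression assumes that these transgenes follow it faithfully, and TetOCre can have activity of its own without doxycycline. I should also ask which tissue would turn a little recombination into an early death.

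That brings me to the thymus. The RB family restrains thymic epithelial proliferation, and releasing that restraint can enlarge the whole organ until it compromises breathing. The epithelium is sparse among the thymocytes, so labelling would be easy to overlook. Pregnancy also causes thymic involution, so the burden might differ between your parity groups. I can't be sure your driver recombines there, but I think the risk is credible enough to check before committing a year.

Would clean untreated tissues reassure me? Only for the organs examined, and doxycycline-induced activity elsewhere would remain invisible. Both groups therefore need the same list.

I would specify oviducts, ovaries, uterus with cervix and vagina, kidneys, liver, thyroid and thymus in all fourteen animals. Score YFP regardless of PAX8 staining, using a keratin co-stain to identify thymic epithelium. If that epithelium is labelled in either group, hold the full study until a small cohort carrying the RB inhibitor has been checked for thymic enlargement.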